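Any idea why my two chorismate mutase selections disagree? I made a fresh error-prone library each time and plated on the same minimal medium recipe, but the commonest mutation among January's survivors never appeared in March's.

My best bet is that the two libraries contained different mutations to begin with. An error in an early PCR cycle or a minor template variant can get copied into many clones, so January's commonest mutation may have had a head start, while a small March library could have missed it altogether. Plate selection also rewards anything above the growth threshold, so the commonest survivor needn't be the best enzyme.

I'd consider these causes, in order:

- January had a jackpot. Shared silent or secondary changes among the carriers would show that they are siblings. If you saved the libraries, sequence about ten clones from each, grown with selection only for the plasmid, since a clean template read doesn't give starting frequencies. A mutation already common there could top the survivors without helping. Next time, use colony-purified template, pool four to eight independent PCRs, and keep recovery to about an hour.
- March was undersampled. Check both the transformant count and the number sequenced, since ten colonies will miss a mutation present in 10% of survivors about a third of the time. Aim for at least 100,000 transformants and sequence the pooled survivors.
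- The stringency differed. Carryover of phenylalanine and tyrosine, cross-feeding on crowded plates, inducer strength and incubation time all matter, even with one recipe. Very different survival fractions would point here. Wash cells twice in minimal salts, and fix the plating density and scoring day.
- January's mutation rode along with something else, such as a promoter, copy number or host change. Recloning the gene into fresh vector and fresh cells removes those.

The quickest test is to build January's mutation alone in the parent and spot dilutions beside the parent, empty vector and the top clones from each month, all freshly transformed. Use one batch of selective plates, plus plates supplemented with phenylalanine and tyrosine as a viability control.

If the single mutant grows as well as March's winners, March probably just missed it. If it beats the parent but trails them, March was probably stricter or had better variants. If it behaves like the parent, look at the other changes in January's clones.

Should both sets hold up, shuffle them together and select at lower expression, because their gains may combine.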